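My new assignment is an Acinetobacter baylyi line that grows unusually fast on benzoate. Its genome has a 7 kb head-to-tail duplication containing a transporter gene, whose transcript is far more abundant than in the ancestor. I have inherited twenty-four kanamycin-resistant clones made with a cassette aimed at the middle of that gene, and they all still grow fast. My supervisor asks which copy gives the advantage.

I am tempted to answer that either will do, but that presumes I own both knockouts. Matching sequences need not be disrupted equally often, and the copy I never recover could be doing the work. Doubling a gene should roughly double its RNA, so the large excess already hints at unequal copies.

My first task is therefore to place all twenty-four cassettes. A reverse primer downstream of the insertion site will go with a forward primer before the duplication for copy one, and with a junction-spanning primer for copy two. Clones that have lost the duplication get set aside.

Next I will check which clones arose independently. With no hits in one copy among n independent clones, its share could be up to 1 − 0.05^(1/n) at 95% confidence, about 12% for twenty-four. It could also be zero, so I will not just keep picking.

Instead I would attempt a position-specific arm and test whether the junction boosts a native-promoter reporter, including promoterless and growth controls. Until I disrupt the missing copy, I can at most call it implicated.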